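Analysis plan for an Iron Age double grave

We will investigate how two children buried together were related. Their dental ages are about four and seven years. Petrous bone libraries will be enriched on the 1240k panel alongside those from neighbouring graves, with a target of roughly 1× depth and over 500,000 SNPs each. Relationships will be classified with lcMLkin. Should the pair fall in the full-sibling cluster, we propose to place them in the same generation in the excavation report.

The classification uses k0, the fraction of the genome in which two people share no allele by descent. With ancient DNA of this quality, lcMLkin can occasionally place a parent and child in the sibling cluster, even when both exceed our SNP target. For two adults who could stand in either relationship, we would therefore examine sharing along the chromosomes before assigning generations, using ancIBD segments longer than 12 cM and, where needed, mismatch rates in 1 Mb windows.

These two individuals died at about four and seven. Neither could have had a child, so a first-degree relationship between them means that they were full siblings. The ordinary workflow is sufficient.

1. We will authenticate each library from its damage pattern and fragment lengths, estimate contamination, and apply our usual quality filters.

2. We will determine genetic sex and mitochondrial haplotype for both children, and the Y haplogroup for any boy. Full siblings should share a maternal lineage, and brothers should also share a paternal one.

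3. We will calculate genotype likelihoods and run lcMLkin on the children together with the neighbouring burials, using suitable population allele frequencies and recording the number of overlapping SNPs for each pair.

4. We will plot the coefficient of relatedness against k0. Full siblings are expected near a relatedness of one half and a k0 of one quarter, with some natural scatter.

5. If either child has relatives in other graves, we will confirm, as for any pedigree, that the other child has compatible relationships with those people.

We will not schedule imputation or chromosome profiles to exclude parenthood for this pair, as their ages already exclude it. If they pass routine quality control and fall in the sibling cluster, we will report them as full siblings and draw them in one generation.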